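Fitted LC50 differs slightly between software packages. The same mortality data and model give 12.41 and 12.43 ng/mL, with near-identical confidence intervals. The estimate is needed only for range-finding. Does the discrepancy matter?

No, the difference is under 0.2% and won't change which concentrations you test next. It most likely reflects rounding or convergence settings. Call it about 12 ng/mL, centre your definitive series there (say 3, 6, 12, 24 and 48 ng/mL, closer if the curve is steep), and use one package from here on.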